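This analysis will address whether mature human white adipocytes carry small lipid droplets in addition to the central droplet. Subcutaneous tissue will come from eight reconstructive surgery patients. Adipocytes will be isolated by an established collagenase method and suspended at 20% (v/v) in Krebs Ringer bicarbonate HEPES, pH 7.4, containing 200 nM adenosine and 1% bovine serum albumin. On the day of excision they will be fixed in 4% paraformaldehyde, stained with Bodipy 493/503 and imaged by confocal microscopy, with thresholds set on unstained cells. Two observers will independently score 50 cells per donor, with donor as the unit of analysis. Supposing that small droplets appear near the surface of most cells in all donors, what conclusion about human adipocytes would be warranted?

The cells will be scored after collagenase isolation, which raises the question of whether the droplets could have formed during preparation. The main route would be lipolysis followed by re-esterification of the released fatty acids, which typically produces conspicuous droplets over hours of strong stimulation. Here, digestion is brief, no lipolytic agonist is added, adenosine restrains lipolysis, albumin binds released fatty acids, and fixation follows the same day. Rough handling tends to rupture adipocytes and release free oil, which confocal sections can distinguish from droplets within the cytoplasmic rim. Preparation is therefore an unlikely explanation for droplets in most cells from every donor.

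The result will support the conclusion that mature human subcutaneous white adipocytes commonly carry small neutral lipid droplets in the peripheral cytoplasm alongside the central droplet, and so are not strictly unilocular. We will report the percentage of positive freshly isolated cells per donor, the mean and confidence interval across the eight donors, and observer agreement. The conclusion will concern the droplets' presence and position in this depot.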